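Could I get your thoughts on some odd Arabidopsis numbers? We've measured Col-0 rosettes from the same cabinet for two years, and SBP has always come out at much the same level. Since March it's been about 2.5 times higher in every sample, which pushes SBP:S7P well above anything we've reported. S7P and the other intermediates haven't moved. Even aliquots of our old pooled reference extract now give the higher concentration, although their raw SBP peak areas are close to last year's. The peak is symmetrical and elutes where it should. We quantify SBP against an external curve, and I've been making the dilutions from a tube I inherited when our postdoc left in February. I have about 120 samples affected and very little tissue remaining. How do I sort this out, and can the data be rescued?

Your inherited SBP standard is almost certainly weaker than you think, at about 40% of its assumed concentration, and the data should be recoverable without more tissue. The reference extract gives the same raw area but a higher concentration, so the calibration has moved. The stock may have degraded, been a working dilution, or been made without allowing for salt and water content.

First check your dilution arithmetic and the concentrations entered in the software. Then prepare fresh SBP, correcting for purity, counterions and water, and run both curves together with the pooled reference. I'd expect the fresh curve to be about 2.5 times steeper and to restore the reference to its historical value.

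To rescue the data, plot the reference results by batch. If the offset has been constant since March, multiply the affected concentrations by the inherited slope divided by the fresh slope. If it has drifted, correct each batch by the historical reference value divided by that batch's result. For batches without a reference, reinject a few leftover extracts to establish the factor.

Recalculate SBP:S7P, document the correction in your methods, and store the new stock in single-use aliquots at −80°C.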